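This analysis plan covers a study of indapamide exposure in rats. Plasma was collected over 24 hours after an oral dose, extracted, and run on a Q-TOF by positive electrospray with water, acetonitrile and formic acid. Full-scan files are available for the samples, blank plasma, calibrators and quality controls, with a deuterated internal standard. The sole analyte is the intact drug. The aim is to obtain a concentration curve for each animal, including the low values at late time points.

Indapamide will be quantified as [M+H]⁺ at m/z 366.0674. Free N-aminoindolines, such as its impurity C, oxidise easily and can appear mainly 2.0157 Da below their protonated mass. In the intact drug, however, that amino group is acylated, and the ordinary ion is the appropriate target. We will therefore extract it within ±0.003 Da, adjusted for measured mass accuracy, and match retention time to the calibrators. Concentrations will be calculated from analyte to internal standard area ratios using the plasma calibration curve.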